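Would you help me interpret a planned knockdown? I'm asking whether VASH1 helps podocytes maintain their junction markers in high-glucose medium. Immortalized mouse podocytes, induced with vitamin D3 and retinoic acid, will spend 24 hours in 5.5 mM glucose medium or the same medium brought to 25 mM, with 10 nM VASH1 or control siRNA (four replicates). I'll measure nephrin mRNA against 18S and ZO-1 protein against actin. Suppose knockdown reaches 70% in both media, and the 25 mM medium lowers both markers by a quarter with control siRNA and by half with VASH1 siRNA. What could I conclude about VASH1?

Let's draw four boxes, two media by two siRNAs, and set each siRNA's low-glucose value to 100. In high glucose, control cells fall to 75 and knockdown cells to 50. Our evidence about VASH1 is the difference between those drops, and equal knockdown in both media makes that a fair comparison.

Could osmotic pressure explain it? We add about 19.5 mOsm to a medium of roughly 300, a rise of 6–7%. That modest change might contribute to marker loss, but both siRNA groups experience it, so it can't by itself explain the doubled decline. Even if knockdown sensitized cells to the osmotic component, VASH1 would still be helping in this medium. We would need a matched mannitol arm to claim that the protection is specific to glucose.

We should also compare the two low-glucose boxes before rescaling. If knockdown lowers the markers there, VASH1 has a basal role too, although the larger proportional fall would still indicate added vulnerability. An off-target effect is possible with any single siRNA. Using 10 nM limits that risk, and a second sequence or rescue would secure the attribution.

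Provided the siRNA-by-medium interaction holds up, we can conclude that reducing VASH1 worsens the loss of nephrin mRNA and ZO-1 protein over 24 hours, supporting a role for endogenous VASH1 in maintaining these markers in high-glucose medium. Whether it also preserves working junctions is a further question for ZO-1 localization and permeability measurements.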